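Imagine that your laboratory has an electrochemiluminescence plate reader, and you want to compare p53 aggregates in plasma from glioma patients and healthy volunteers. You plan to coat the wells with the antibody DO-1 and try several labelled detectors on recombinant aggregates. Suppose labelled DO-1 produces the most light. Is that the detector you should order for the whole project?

You can't tell from that test, because purified protein shows you nothing about plasma background. Normal p53 is oligomeric, and DO-1 is indifferent to its folding. With that antibody on both sides, your volunteers can read nearly as high as your patients.

So keep DO-1 on the plate and detect with PAb240, which recognises a site uncovered by unfolding. You can lose much of your light and still distinguish the groups far better. Run patient and volunteer plasma on your own reader, and order the detector that pulls them furthest apart.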